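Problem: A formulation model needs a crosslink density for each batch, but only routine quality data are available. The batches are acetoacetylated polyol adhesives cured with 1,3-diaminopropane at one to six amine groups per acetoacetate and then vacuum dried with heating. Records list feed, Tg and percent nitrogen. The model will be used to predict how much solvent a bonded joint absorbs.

Remedy: Measure swelling or rubbery modulus at each feed and calibrate the model on that. Converting nitrogen into bridges would probably underpredict solvent uptake for amine-rich batches. Diaminopropane anchored by one end appears to curl back onto its enamine, leaving a six-membered aminal that withstands drying and holds nitrogen without joining chains. Plot the recorded Tg against feed, and flag batches beyond the maximum, expected near stoichiometry, however normal their nitrogen looks. This mechanism is inferred, so check it against a longer diamine, whose Tg should reach a plateau.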